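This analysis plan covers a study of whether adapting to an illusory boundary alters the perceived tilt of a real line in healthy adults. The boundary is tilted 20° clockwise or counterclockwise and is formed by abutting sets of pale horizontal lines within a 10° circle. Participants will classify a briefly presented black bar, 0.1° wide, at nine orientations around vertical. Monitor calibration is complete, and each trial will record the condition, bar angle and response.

Shifts in these responses arise from adaptation that depends on both the contour and the similarity of the adapting and test backgrounds. Testing only on gray could thus mask transfer, even at equal mean luminance. Scaling by a bar-to-bar aftereffect would not help, because the denominator alone would enjoy matching backgrounds.

1. The primary test will show the bar over continuous lines with the inducers' orientation, width, spacing and luminance. They will fall midway between the adaptor's line positions, with the field luminance and 10° circle unchanged. Our conclusion rests chiefly on this condition.
2. An intersection control will leave a 0.5° strip clear around the bar. Line ends will be jittered by up to 0.3° to avoid creating a contour.
3. Two mismatched tests of equal mean luminance will use uniform gray and short vertical lines. The latter will equal the intersection control in total line length, with positions jittered so that gaps cannot signal tilt.
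4. Every participant will provide unadapted baselines on all four backgrounds. Adaptation blocks, including a bar-to-bar reference, will be counterbalanced.
5. We will fit P(clockwise) = 1/(1 + exp(−a(x − b))), where x is bar angle, a is slope and b is apparent vertical. Each aftereffect will be adapted b minus baseline b on that background, canceling additive biases. Signs will be aligned across adaptor directions.
6. The main contrast will be matched minus mismatched aftereffects within participants, with a confidence interval. Lower slopes on lined backgrounds will flag harder judgments.
7. If time permits, we will cross two backgrounds between adaptor and test. Similarity predicts larger effects in both matched pairings, while salience predicts the largest for a salient adaptor and faint test.

We anticipate transfer well below the reference, and will not read a null on gray as proof of separate mechanisms. Other bar contrasts or polarities will require piloting. Prior evidence is thin, with no established mechanism or similarity measure, so effect sizes will be estimated from our own data.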